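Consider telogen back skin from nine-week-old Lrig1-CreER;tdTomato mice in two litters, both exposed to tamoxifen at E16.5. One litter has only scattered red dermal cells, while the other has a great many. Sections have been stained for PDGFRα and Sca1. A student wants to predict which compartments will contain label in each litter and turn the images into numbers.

A cell is red because it, or an ancestor, recombined the reporter. That switch is permanent, so brightness does not record how strongly Lrig1 was expressed.

Suppose a share w of a compartment descends from strongly expressing cells, which recombine with probability p. The remainder descends from cells with a lower average probability q. Ignoring leak, the expected labelled fraction is:

f = wp + (1 − w)q.

Calling reticular dermis negative assumes that both terms vanish there. Under sparse induction they nearly do, and label appears principally in arrector pili and dermal papilla. As efficiency rises, either cell mixing (w above zero) or recombination in weak expressers (q above zero) can make reticular label appreciable. Which explanation holds is unresolved. In practice, efficient induction adds abundant sheath cells, reticular fibroblasts and infrequent Sca1+ cells in the adipocyte layer.

Since w, p and q are unknown, the student must measure f directly as red PDGFRα+ cells over all PDGFRα+ cells, per compartment and animal, keeping sheath separate. Uninduced mice supply the background.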